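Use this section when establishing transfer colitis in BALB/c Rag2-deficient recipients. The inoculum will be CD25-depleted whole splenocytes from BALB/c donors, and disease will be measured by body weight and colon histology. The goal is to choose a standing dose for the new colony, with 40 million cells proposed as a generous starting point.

Compare the proposed dose with 20 million before adopting it. In specific pathogen-free Rag2-deficient mice of C57BL/6 background, 20 million of these cells produce severe colitis, yet 40 million prevent it. Protection there requires the combination of abundant conventional CD4 cells (about 6 million suffice), B cells, and CD25−Foxp3+ regulatory cells remaining after depletion. Whether BALB/c hosts behave alike, and at what threshold, is not established.

1. Prepare one batch of depleted splenocytes and measure its CD4+CD25− fraction. Convert that to cells per mouse, because matching percentages can give opposite outcomes at different totals.
2. Match recipients for age, sex and housing history. Microbiota may shift the threshold and should not differ systematically between groups.
3. Inject one group intravenously with 20 million cells and the other with 40 million. Without the smaller dose, healthy mice could be mistaken for a resistant strain or a sign that still more cells are needed.
4. Define humane endpoints and observe both groups closely. On the C57BL/6 background, the smaller dose kills most animals within four to five weeks.
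5. Take colons on day 28, or when an endpoint is reached, and score them blind. Mice that are gaining weight can still be severely inflamed. The comparison reveals whether the dose response reverses, but it cannot identify a mechanism.
6. If neither group has colitis, review the depletion and the colony's microbiota, then try a lower number. Adding cells could move you further into a protective range.
7. If 40 million gives unmistakable colitis, at least matching 20 million in severity, accept it, since it has proved suitable for this colony.
8. If 40 million gives less colitis, make 20 million the standing dose. For projects needing more T cells, remove B220+ cells too, give 20 million counted afterward, and confirm disease in sections.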